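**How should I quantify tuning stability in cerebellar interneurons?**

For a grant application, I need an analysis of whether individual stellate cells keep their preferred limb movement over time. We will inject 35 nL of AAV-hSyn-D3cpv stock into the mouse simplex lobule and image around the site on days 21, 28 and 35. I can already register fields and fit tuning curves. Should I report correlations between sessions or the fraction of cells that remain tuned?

**Best answer:** Either measure needs healthy cells, and yours will probably be gone before day 21. With this preparation, interneurons can be imaged by days 3–4 but degenerate around day 6, or around day 12 after mannitol. Dying cells could also masquerade as unstable tuning.

Give 15% mannitol (30 mL/kg intraperitoneally) 15 minutes before the virus, and treat day 10 as your limit. The latest start is that limit minus the span of the sessions. Your 14-day span cannot fit, whereas days 4, 7 and 10 just do. Implant headplates and train beforehand, leaving three days for recovery after injection.

These dates have little data behind them. Follow pilot cells every two to three days from day 3, and end your series two to three days before beading, swelling or loss begins.

Then report between-session tuning correlations against a within-session, split-trial baseline. Take structural stacks at each visit and three days after the last, flag recordings shortly preceding damage, and count vanished cells separately from untuned ones. Claims about stability over weeks require a preparation shown to survive that long.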